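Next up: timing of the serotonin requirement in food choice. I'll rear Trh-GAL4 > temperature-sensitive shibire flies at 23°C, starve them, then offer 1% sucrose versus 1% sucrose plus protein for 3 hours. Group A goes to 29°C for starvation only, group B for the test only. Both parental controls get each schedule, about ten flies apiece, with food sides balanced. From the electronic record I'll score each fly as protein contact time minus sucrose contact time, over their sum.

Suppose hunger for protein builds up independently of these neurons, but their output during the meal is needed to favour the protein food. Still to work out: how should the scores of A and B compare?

Let's draw two timelines. In A, we block release during starvation, but protein hunger builds anyway, and transmission returns at 23°C for the meal. In B, hunger builds normally, but we block release just when it is needed to guide the choice.

First we check whether the switch is sharp enough. Flies equilibrate thermally very quickly, and shibire block generally develops and reverses within minutes, which is little of a three-hour test. Since 29°C is at the low end of the restrictive range, some transmission may remain and shrink the effect. Having the arenas and food already at test temperature protects the important first meals.

What else differs between our groups? A starves warm and is probably more depleted, while B feeds warm, which can alter activity and food choice. These effects won't cancel in a direct comparison of A with B. However, both parental controls experience each schedule, so we can measure each group against its own controls. Temperature would have to abolish the controls' protein preference to hide the result, which is unlikely at 29°C and would be visible.

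Could silencing simply make B eat less? If we halve both contact times, the factor cancels from our ratio. That cancellation fails only if feeding falls so low that incidental touches dominate and pull the score towards zero. Starved flies with three hours of access are unlikely to stop feeding so completely, and the recorded totals will tell us if they do.

So we expect A to score higher than B. A should show a positive protein preference similar to its parental controls. B should fall below its own controls, towards zero, or below zero if sucrose becomes the favoured food. That deficit in B alone places the requirement during the meal.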